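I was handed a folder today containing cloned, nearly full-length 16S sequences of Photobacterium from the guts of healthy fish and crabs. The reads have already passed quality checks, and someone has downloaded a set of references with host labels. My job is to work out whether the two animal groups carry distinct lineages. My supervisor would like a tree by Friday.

What does one tip actually represent? It is a single gene copy, and Photobacterium has many rRNA operons. If they diverge, I could mistake differences inside one cell for differences between gut residents.

The clones cannot settle that, so I need complete genomes first. I'll extract every 16S copy and align them with the folder's contents. If copies cluster by genome, I can keep everything. If they don't, I'll look for recurring blocks that distinguish copies within strains, classify by those, and analyze each type alone, leaving out doubtful sequences. The downloads need classifying too. With Endozoicomonas I would budget for a third falling outside the main type. Here I don't know, so I'll count for fish and crabs separately.

Friday's tree also has to become three, since inference methods can still disagree over something like two splits in three. I'll realign with outgroups, run parsimony, likelihood, and Bayesian inference, and present the strict consensus. Only surviving clades, ideally drawn from several animals and locations, will get a host label.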